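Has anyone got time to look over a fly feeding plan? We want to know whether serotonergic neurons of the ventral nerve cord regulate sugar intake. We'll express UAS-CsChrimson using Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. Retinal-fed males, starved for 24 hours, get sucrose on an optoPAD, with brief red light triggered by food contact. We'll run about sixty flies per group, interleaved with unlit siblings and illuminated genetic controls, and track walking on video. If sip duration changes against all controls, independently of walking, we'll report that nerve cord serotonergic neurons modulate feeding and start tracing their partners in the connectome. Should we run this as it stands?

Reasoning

The behavioural comparison is well protected. Illuminated genetic controls cover responses to the red flash, unlit siblings cover genotype and retinal feeding, and video addresses gross motor effects. Sixty interleaved flies per group is a reasonable sample. A surviving difference would show that activating the cells expressing CsChrimson changes sipping.

The claim, however, requires those cells to be serotonergic neurons of the nerve cord. The genetic logic points the right way, because Flp removes Gal80 wherever tsh-LexA is active and lets Trh-Gal4 work there. But excision is permanent, so even transient developmental activity can open expression in cells outside the adult cord. Moreover, teashirt marks trunk tissue broadly, including peripheral tissue, and Trh-Gal4 lines can label cells that contain no serotonin.

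The intersection could therefore include stray brain neurons, neurons supplying the gut, leg sensory neurons or nonserotonergic cord neurons. Leg cells would matter especially, because flies taste with their feet and the light arrives on food contact. Activating a few taste afferents could lengthen or shorten sips without altering walking. Red light reaches all these sites, and every planned control would behave exactly as hoped. Connectome tracing would then begin from the wrong cells.

Unwanted expression is not certain, but it is a credible risk that the behavioural data cannot expose, so the plan needs one anatomical check first. Image the tagged CsChrimson in males of the exact experimental genotype, with serotonin costaining in brain and cord, and include the legs, proboscis and gut, watching for labeled axons entering through the leg nerves. If expression is confined to serotonin-positive cord neurons, run the assay unchanged. Otherwise, tighten the intersection before attributing any effect to those neurons or tracing their partners.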